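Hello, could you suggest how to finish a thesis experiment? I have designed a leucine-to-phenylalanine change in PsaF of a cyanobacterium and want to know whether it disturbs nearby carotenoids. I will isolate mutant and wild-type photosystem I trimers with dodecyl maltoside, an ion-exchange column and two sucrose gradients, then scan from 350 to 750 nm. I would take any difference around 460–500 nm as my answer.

Add a third gradient for both samples before reading that region. In Synechocystis wild-type and Red_a trimers, unequal loose carotenoid can outlast your purification and imitate a mutation effect at 350–520 nm. Another gradient largely removes it, with little change to the red difference. Treat this as possible for your mutant too.

Scan, spin through 10–30% sucrose at 242,832 × g for 12 hours, and rescan the trimers. Scale each 550–750 nm area to its chlorophyll count and overlay the two mutant-minus-wild-type curves. Attribute only the lasting features to integral pigments.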